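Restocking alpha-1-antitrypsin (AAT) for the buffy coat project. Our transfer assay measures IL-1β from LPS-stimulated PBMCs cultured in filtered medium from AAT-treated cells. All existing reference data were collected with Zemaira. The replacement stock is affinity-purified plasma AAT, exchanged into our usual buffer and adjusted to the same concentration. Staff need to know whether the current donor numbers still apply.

The replacement was purified differently. Zemaira's reducing step frees Cys232, and filtrate activity tracks that thiol. Expect little or no suppression from thiol-poor material, including Prolastin and probably this stock.

1. Measure thiols fluorimetrically in both stocks after buffer exchange, because matching buffers does not uncap cysteine. Divide blank-corrected thiol molarity by AAT molarity (4 mg/ml is about 77 µM).
2. Treat PBMCs with 4 mg/ml AAT for 30 minutes without serum, which would add AAT and antioxidants.
3. Filter at 3 kDa and immediately compare thiols with an active lot's filtrate, since no cutoff is validated.
4. Culture fresh PBMCs in filtrate with 1 µg/ml LPS for six hours. Compare secreted IL-1β within donors, because mRNA misses the effect.
5. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates to check baseline, oxidation sensitivity and carryover.
6. Recalculate donor numbers from this pilot, since existing evidence is thin. Replace inactive stock with thiol-rich AAT, disregarding ATP-assay rankings, which run in reverse.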